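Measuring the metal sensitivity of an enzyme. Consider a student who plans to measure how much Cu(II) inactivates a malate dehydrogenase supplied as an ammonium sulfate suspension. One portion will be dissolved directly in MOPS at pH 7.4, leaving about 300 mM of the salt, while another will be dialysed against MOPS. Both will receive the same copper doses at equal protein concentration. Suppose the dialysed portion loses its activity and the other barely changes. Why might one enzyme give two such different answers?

The leftover ammonium sulfate is the first suspect. This salt suppresses copper inactivation of the recombinant serpin PAI-1 when it is free of vitronectin. At pH 7.4, going from 100 to 250 mM raises the copper needed to halve its activity in half an hour from roughly 150 µM to over 1 mM.

The reason is unknown. The salt might stabilise the protein, weaken binding at an inactivating site, or lower free copper by supplying ammonia. Ammonia does bind Cu(II), and more of it is present as pH and temperature rise, but that does not establish the explanation.

For a dehydrogenase, such masking is a possibility to test, and its size may differ. Dialysis could also have removed a chelator. Divide the dialysed enzyme, add ammonium sulfate back to one half, and repeat the copper series with pH, protein concentration and timing matched. Normalise each half to its own incubated copper-free control. If protection returns, the salt is sufficient to produce it.

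To compare preparations, keep ammonium low and equal, and choose the copper dose in the final assay buffer.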